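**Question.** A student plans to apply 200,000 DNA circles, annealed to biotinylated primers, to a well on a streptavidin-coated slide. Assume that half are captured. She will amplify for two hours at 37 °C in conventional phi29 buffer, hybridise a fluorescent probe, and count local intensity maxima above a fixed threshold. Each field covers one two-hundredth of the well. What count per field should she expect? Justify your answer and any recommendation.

**Model answer.** The method uses peaks in an image as a stand-in for molecules. This is valid when each molecule produces a single peak above threshold. An extended object breaks the rule in two ways: its light is shared among many pixels, so it may go undetected, and its brighter parts may be taken for separate objects.

Here 100,000 circles are captured, or 500 per field. In conventional buffer, however, their products spread over the slide as faint, irregular objects with several maxima. The two errors act in opposite directions, and reasoning alone can't say which wins, but in this system the count comes out low. She should expect well under 500, with the exact number depending on her threshold. She might wrongly conclude that capture had failed.

She should include 15% PEG 4000 in the amplification, by using 15 µl of 50% stock in a 50 µl reaction. Each captured circle then gives approximately one bright, round spot. The probable explanation is that PEG discourages the growing DNA from adhering and allows it to coil, but this is not established. Compaction oligonucleotides are much less effective and should be left out. With PEG, the mean of at least three fields should approach 500, and multiplying by 200 should recover the 100,000 captured circles.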